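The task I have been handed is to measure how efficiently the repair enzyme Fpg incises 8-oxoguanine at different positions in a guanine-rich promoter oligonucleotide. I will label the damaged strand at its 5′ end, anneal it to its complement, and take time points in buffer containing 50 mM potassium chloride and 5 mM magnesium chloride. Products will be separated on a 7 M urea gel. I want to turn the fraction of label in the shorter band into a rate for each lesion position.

Most people would quench each time point in urea dye, heat the set together, and load at leisure. That leaves potassium and magnesium in every tube. Under such conditions, some guanine-rich DNA strands fold within minutes of cooling and stay folded through a 7 M urea gel, running as if shortened. I suspect the structure is a quadruplex. My promoter may not form it, but if it does, I could score intact substrate as incised. The fold also depends on particular guanines, so moving the lesion might change the amount of false product and look like a preference of the enzyme.

Sample preparation therefore matters most, and I will do it this way.

1. I will stop the enzyme at each time point by phenol extraction, with EDTA present to bind the magnesium. EDTA alone will not stop Fpg.
2. I will ethanol-precipitate with a carrier, rinse the pellet, and check that the short fragment is recovered.
3. I will dissolve the DNA in 7 M urea loading buffer containing no added salt.
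4. Once the gel is ready, I will heat a few tubes at a time at 90 °C for five minutes and load them immediately.

Before collecting kinetics, I will split one reaction for each substrate and run the quick preparation beside the desalted one, with full-length and fragment markers. Enzyme-free samples will get both treatments too. If the lower band fades on desalting while the full-length band gains, folding is the explanation to pursue.

I also want direct evidence of a break. I will order a version with different dyes on the two sides of the lesion. Incision should give two bands of the predicted sizes with one dye apiece, whereas folded substrate will show both dyes together.

Once I have seen both fragments, I will calculate product divided by product plus intact strand, correct for the enzyme-free background, and fit rates using only the desalted, immediately loaded samples.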